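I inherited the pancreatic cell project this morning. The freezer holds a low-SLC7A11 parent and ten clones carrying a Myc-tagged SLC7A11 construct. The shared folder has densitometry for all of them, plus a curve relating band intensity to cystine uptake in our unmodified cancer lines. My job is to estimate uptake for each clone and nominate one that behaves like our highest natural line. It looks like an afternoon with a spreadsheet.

Can I read the clones off that curve? It describes endogenous protein, whereas most of theirs is added. Added SLC7A11 probably has to win SLC3A2 away from other transporters before reaching the surface, and densitometry includes the copies that never get there. I should expect the curve to overestimate uptake, even for the middling clones.

I can't just discount the predictions either. The observation comes from only a few tagged lines, and its size is unsettled.

So I need bench time. I'll thaw clones across the range, especially those darker than the natural line, and run [14C]cystine uptake alongside that line and the parent. I'll use unstressed cells, a time point in the linear range and an erastin control. For each, I'll take counts minus background, divide by cell number, then divide by the parent's result.

Whichever matches the natural line gets nominated, even with an oversized band, and I'll check that their peroxide responses agree. Plotting uptake per milligram of total protein against normalised intensity will show how far off the spreadsheet would have been.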